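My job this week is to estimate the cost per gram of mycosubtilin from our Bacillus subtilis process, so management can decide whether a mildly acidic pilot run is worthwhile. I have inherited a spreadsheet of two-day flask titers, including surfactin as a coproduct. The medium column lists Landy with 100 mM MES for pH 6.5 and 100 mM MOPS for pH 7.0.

Ordinarily I would divide cost per liter by titer, but that could charge a buffer effect to acidity. MES at 100 mM can reduce mycosubtilin about sixfold, inflating my estimate correspondingly. Since that is not established across strains, I will request both buffers at 6.5 as a check. The costing itself needs flasks containing 100 mM MOPS alone at each pH, despite slightly greater drift. I also need samples every 12 hours through at least 72, because surfactin may arrive late while mycosubtilin is already disappearing.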